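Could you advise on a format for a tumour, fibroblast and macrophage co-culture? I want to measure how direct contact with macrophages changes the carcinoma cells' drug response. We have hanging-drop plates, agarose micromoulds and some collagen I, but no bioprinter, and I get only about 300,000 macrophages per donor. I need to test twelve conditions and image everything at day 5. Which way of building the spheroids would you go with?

I would use the agarose micromoulds and seed all three cell types together. That gives direct contact and many spheroids in one imaging plane, with little loss during dosing.

With 35-recess moulds, start at about 1,000 carcinoma cells, 500 fibroblasts and 500 macrophages per spheroid. One mould per condition uses 210,000 macrophages across twelve conditions, leaving some for losses and controls. Let the cells settle for 15 to 30 minutes before adding medium, allow two days for compaction, then treat until day 5. Keep M-CSF constant throughout if you use it. Spheroids sharing a mould are technical replicates, so repeat with at least three donors.

To attribute an effect to contact, compare mixed spheroids with macrophage-free ones and with ones sharing medium with the same number of macrophages plated outside the mould. Three arrangements, each with vehicle and three doses, make twelve conditions and need only 140,000 macrophages. Separation also changes local cytokine levels, so it cannot strictly prove contact dependence.

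Label the carcinoma cells and macrophages differently and score tumour-specific death, because spheroid size includes all three populations. Fix and clear them for confocal imaging, and check macrophage retention in a pilot.

Hanging drops are better if you need independently treated spheroids, although dosing is fiddly. Use collagen if invasion matters or macrophages won't incorporate, embedding them around preformed spheroids at about 2 mg/ml.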